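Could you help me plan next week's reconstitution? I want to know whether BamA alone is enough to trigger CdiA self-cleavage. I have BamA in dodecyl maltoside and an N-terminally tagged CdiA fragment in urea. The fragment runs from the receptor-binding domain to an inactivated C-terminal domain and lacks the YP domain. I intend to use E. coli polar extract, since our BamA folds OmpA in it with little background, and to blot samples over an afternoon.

A quick run in extract would probably show no cleavage, and you would wrongly conclude that BamA is insufficient. CdiA appears to dock on BamA and insert itself, so good OmpA folding does not validate the membrane.

Use DMPC (14:0 phosphatidylcholine). Saturated C10 and C12 phosphatidylcholines work less well, and you should expect nothing from longer or unsaturated ones. Background in DMPC is modest: roughly a tenth cleaves without BamA, against two thirds or more with it.

1. Mix 40 µl of sonicated DMPC (20 mg/ml) with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside. Prepare empty vesicles alongside.
2. After five minutes on ice, add 8 ml of detergent-free buffer and chill for 30 minutes.
3. Pellet at 250,000 × g for two hours, resuspend in 200 µl and sonicate briefly.
4. Incubate 2.5 µM BamA with 1 µM freshly diluted CdiA at a steady 25 °C for four hours.
5. Blot the tag and calculate cleaved/(cleaved + uncleaved).

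This guidance rests on one fragment, so confirm that a receptor-binding mutant falls towards background.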